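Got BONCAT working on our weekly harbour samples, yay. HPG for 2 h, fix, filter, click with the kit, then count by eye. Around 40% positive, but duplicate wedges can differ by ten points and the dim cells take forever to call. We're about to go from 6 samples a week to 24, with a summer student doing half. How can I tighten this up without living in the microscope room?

I'd move the counting to automated image analysis, so the microscope is only for taking pictures and you and the student apply the same threshold. Some of your scatter may be plain sampling error: at 40% positive and 100 cells per wedge, duplicates will differ by ten points about one time in six.

1. Standardise the filters. Use a backing filter for an even spread, aim for 30 to 100 cells per field, and avoid the rim.
2. Photograph 10 to 15 fields across each wedge, totalling at least 1,000 cells. Choose and focus fields in DAPI, and keep the click exposure fixed. Expect about ten minutes per wedge.
3. Batch process in Fiji, CellProfiler or ACMEtool. Outline cells in DAPI, then measure their click intensity minus local background.
4. Include a control fixed before HPG addition for each water type, and call cells positive above its 99th percentile.
5. Store filters at -20 °C and click in batches with one master mix and fresh ascorbate. Include a wedge from a stock of reference filters to catch drift.

Before the student starts, both run the same six samples, aiming to agree within about five points. If wedges still disagree, check cell distribution and reagent coverage.

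If you have a flow cytometer, clicking in suspension is faster still at this scale, though you'd need to check cell losses and overlap with filter counts for a few weeks.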